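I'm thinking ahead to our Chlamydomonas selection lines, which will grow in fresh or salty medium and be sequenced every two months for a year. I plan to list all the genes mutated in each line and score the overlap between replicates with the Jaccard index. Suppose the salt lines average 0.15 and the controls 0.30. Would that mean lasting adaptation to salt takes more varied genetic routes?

My lists will accumulate every sample's calls, including mutations seen only once. When these hit unshared genes, they enlarge the union without enlarging the intersection, lowering Jaccard similarity. Removing them leaves a treatment difference nonsignificant in Bacillus velezensis pellicles, so it's a risk to check in algae.

I'll recalculate using mutations detected at least twice and report both gaps. If my 0.15 gap collapses, it depended on transients. If it stays similar but loses significance, I'll suspect lower precision. I'll claim more varied lasting routes only if the persistent mutations support that.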